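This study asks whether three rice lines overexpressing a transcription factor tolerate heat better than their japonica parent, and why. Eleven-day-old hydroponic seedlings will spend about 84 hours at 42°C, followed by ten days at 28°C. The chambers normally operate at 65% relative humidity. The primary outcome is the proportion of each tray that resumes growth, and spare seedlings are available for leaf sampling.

The conventional analysis would compare each line with the parent at the default humidity. That would confound cellular protection with water retention, because prolonged heat can fatally dehydrate shoots whose roots remain in solution.

We will therefore test all lines at both 65% and near-saturated humidity, with replenished solution, in three independent runs of about 50 seedlings per group. A pilot will adjust duration to avoid uniform death or survival.

The primary contrast will be (line survival − parent survival at 65%) − (line survival − parent survival near saturation), with uncertainty estimated across runs. A positive value will implicate water loss. An advantage persisting near saturation will suggest an additional mechanism.

We predict higher survival in humid air despite weaker evaporative cooling, although support for this comes from little genetic material. To check it, we will record leaf relative water content for at least 36 hours, together with leaf and solution temperatures. If plants at 65% are no hotter, yet lose more water and die more often, dehydration probably outweighs cooling.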